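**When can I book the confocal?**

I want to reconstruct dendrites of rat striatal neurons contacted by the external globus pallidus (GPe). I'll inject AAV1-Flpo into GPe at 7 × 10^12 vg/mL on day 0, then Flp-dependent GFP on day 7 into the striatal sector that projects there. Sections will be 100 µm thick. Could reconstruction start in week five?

**Best answer**

Your regions are connected both ways, and a marker that travels in either direction keeps no record of its journey. Counting the available paths won't reveal which it took.

Your green cells could therefore be GPe's targets or its inputs. The huge striatal projection might persuade you to write them off, yet this preparation appears to label mainly targets, for unknown reasons. Results differ between labs, so schedule a check.

Perfuse around day 24. At least four days earlier, give comparison rats 5% FluoroGold at the same GPe site. Have separate tissue ready with labeled, VGAT-positive GPe boutons. Boutons favor matrix over striosomes about fivefold, while retrogradely labeled cells split evenly.

Spend week five counting somata in equal, adjacent areas of both compartments, outlined by mu-opioid receptor staining. Start reconstructing these putative recipients once GFP cells show a strong shift from the FluoroGold distribution toward the bouton distribution.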